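Look at a fly larva's gut a day after blocking the trafficking protein dynamin, and you might decide that fat export was unharmed, because few droplets remain. Yet at six hours much of that gut is packed with retained fat. It later dwindles, possibly because uptake also fails. An intervention sets off a succession of changes, and later ones can wipe out the first.

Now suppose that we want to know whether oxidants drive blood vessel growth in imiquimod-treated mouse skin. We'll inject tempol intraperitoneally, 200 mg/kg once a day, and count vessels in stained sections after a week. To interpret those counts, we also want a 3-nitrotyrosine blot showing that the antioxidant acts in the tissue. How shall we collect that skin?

Again we are disturbing a system that goes on changing afterwards. Our injection corresponds to the dynamin block, and the drop in nitration to the retained fat. If that drop has gone when we look, we'll dismiss the treatment as ineffective and misread our vessel counts.

Flies can only prompt the suspicion, but for this skin the behaviour is known. The signal falls within 30 minutes of tempol and is back at diseased levels by 24 hours, even as the disease eases. Perhaps nitrated proteins turn over quickly, though that is untested.

So give the blot its own cohort. Stagger the last injections, treat vehicle controls identically, and snap-freeze skin 30 minutes after each dose. Check that disease raises the whole-lane signal above that of healthy skin, then ask whether tempol lowers it at that half-hour mark.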